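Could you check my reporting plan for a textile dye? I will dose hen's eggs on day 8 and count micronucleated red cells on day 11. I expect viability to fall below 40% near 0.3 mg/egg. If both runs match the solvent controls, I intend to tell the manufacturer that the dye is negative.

What stands out is your low ceiling of 0.3 mg/egg. Below roughly 1 mg/egg, even strongly toxic day-8 dosing can miss a genotoxin, as it does benzo[a]pyrene. Day-9 eggs tolerate more of that compound and reveal it, although support is limited and may not extend to dyes.

If your counts stay flat, repeat range-finding on day 9, climbing from the day-8 limit to the highest dose that keeps at least 40% viable. Give a single day-9 dose and score day-11 blood against solvent controls before telling the manufacturer anything is negative.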